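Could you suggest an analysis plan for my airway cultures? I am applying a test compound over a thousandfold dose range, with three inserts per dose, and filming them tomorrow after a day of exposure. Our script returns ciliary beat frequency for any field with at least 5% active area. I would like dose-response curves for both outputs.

Add an independent test of survival tomorrow. Your 5% filter can pass largely dead cultures, because area and frequency share one optical signal and can mislead together.

Save basolateral medium for LDH, film, wash, then measure resistance and resazurin on those same inserts. When viability is under half of vehicle and high LDH or barrier collapse backs that up, label the insert cytotoxic and remove it from both curves. That threshold is provisional, so verify it with histology. Keep low area values from living inserts, as they reflect real impairment.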